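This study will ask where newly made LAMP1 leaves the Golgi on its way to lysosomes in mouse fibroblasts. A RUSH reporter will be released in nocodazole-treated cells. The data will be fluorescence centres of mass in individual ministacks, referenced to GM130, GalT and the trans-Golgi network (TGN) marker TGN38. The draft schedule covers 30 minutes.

Sampling will be extended to 60 minutes at 37 °C, because cargo in human ministacks can plateau at the trans-Golgi before reaching the TGN. Laboratories' results are mixed, and mouse cells with TGN38 may behave differently. We will therefore check position and remaining ER and Golgi signal at 25, 40, 60 and 90 minutes under cycloheximide. Route assignments will require immuno-EM at 25 and 40 minutes.

If substantial LAMP1 advances beyond GalT, bypass will not be inferred. If the ER fails to drain or only a faint remainder advances, we will report the route as unresolved.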